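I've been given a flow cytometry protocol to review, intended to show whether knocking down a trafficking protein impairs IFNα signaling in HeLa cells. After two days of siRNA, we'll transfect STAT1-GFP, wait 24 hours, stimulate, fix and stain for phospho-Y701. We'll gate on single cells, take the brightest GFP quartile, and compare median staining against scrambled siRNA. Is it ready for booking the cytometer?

I keep returning to the gate, which selects the cells with the greatest excess of the reporter. The further a signaling protein is pushed beyond its native amount, the less safely I can assume that its state reflects the receptor. We could be selecting the least informative cells.

If STAT1-GFP is phosphorylated regardless of signaling in that quartile, both siRNA groups will stain well, and we'll wrongly dismiss the trafficking protein. The cytometer also can't separate tagged from endogenous phospho-STAT1 by size, as a gel would.

There is a specific basis for this worry. In mouse fibroblasts, transiently overexpressed STAT1 can become Y701-phosphorylated despite the absence of IFNAR1. That evidence is modest and comes from blots, and in some human cells the tagged protein depends on interferon as it should. With the discrepancy unexplained and no known expression threshold, I can only suspect trouble in HeLa.

I'll book a pilot first, using parental and IFNAR1-knockout cells, each with and without IFNα, alongside GFP-only and untransfected samples. I'll plot phospho-Y701 across the whole GFP range. Staining that climbs with STAT1-GFP in untreated knockouts, but not with GFP alone, would suggest overexpression, which I'd confirm by blotting. A dimmer gate or less plasmid might solve it, but I'll trust either only if knockouts stay near baseline while parental cells shift clearly. Otherwise we'll omit the plasmid and stain endogenous STAT1.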